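Ranking variants of the protein APC means measuring how well each promotes the tagging of β-catenin for disposal. At full kinase activity, much of the substrate is tagged even without APC, and the variants bunch together. Partly inhibiting one kinase spreads them out.

Assessing a gene deletion in mouse brain raises a related difficulty. Behaviour can remain normal when many neurons have lost the receptor concerned, possibly because the rest are enough, and single-cell recordings are needed to reveal the damage. Both readouts can be nearly full when the underlying function is not.

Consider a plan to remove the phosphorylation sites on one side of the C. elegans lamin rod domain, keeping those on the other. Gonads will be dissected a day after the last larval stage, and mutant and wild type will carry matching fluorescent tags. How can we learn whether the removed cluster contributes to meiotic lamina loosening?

Only part of the mechanism is disabled, so an easily completed reaction could hide the loss. Detergent stripping is comparable to the uninhibited tagging reaction, and the retained cluster to the unaffected neurons. Extraction alone might therefore make the removed cluster look unnecessary.

Gentler extraction is unvalidated, so change the measurement, as the neuroscientist does. Partial mutants that extract normally can lack the usual meiotic fall in rim-to-interior lamin ratio. Measure this directly in unextracted gonads, using background-subtracted equatorial images. Calculate transition-zone over mitotic mean ratio for each gonad, and take a shift from wild type toward 1 as evidence of a contribution.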